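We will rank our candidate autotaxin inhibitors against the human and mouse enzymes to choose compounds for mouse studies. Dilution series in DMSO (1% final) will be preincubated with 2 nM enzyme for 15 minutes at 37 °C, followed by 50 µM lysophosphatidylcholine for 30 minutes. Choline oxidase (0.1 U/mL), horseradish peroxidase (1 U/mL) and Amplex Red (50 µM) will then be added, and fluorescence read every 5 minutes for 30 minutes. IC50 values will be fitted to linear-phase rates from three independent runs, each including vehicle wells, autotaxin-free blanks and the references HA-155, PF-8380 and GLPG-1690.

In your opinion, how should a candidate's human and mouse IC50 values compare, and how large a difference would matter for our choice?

If this ranking proved wrong despite good controls, one place to look would be the detection step. A candidate that inhibited choline oxidase or peroxidase, or scavenged peroxide, would appear to inhibit both autotaxins equally. Your blanks generate essentially no choline, and the references only vouch for themselves, so neither would reveal it. To distort an IC50, however, the compound must affect detection at about the concentration that inhibits autotaxin. Such interference usually needs micromolar concentrations, particularly scavenging, which must consume a meaningful share of micromolar peroxide. It is therefore unlikely to reorder the nanomolar compounds you would take into mice. Testing the finalists against a fixed amount of choline without autotaxin would settle it cheaply, and matters most for weak or redox-active candidates.

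The other limit is enzyme titration. With 2 nM active enzyme, IC50 values cannot fall much below 1 nM, so extremely potent compounds could look alike, both to each other and across species. This matters only for values within a few nanomolar, which you could repeat with less enzyme or fit with a tight-binding equation. Compounds that reach this floor against both enzymes are already potent enough that exposure will probably decide between them.

Human and mouse autotaxin are roughly 95% identical, with highly conserved catalytic sites and lipid pockets, so I expect most candidates to give IC50 values within about two- to threefold of each other, with a similar rank order. Your assay is suitable for that comparison. I would treat differences under twofold as ties and would not choose on anything below about threefold. A reproducible loss of fivefold or more against the mouse enzyme, beyond any shift shared by the references, should affect dose or selection, and tenfold would usually favour another compound. Among those that pass, choose on mouse potency relative to achievable unbound exposure.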